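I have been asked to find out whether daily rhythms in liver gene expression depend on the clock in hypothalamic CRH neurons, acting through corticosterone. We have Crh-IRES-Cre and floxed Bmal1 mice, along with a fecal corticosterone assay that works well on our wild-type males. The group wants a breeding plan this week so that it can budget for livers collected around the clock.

The liver comparison means something only if these neurons really lose BMAL1. My habit is to keep Cre heterozygous, but one copy of this driver leaves BMAL1 in paraventricular CRH neurons, presumably through incomplete recombination. Corticosterone stays rhythmic, and I could wrongly conclude that this clock does nothing for the liver. I need Crh(Cre/Cre); Bmal1(fl/fl) mice.

1. I will cross the driver to Bmal1(fl/fl) and keep double heterozygotes.
2. I will cross those to Bmal1(fl/fl) and keep the quarter that are Crh(Cre/+); Bmal1(fl/fl).
3. Intercrossing these will give me a quarter knockouts, with one-copy and Cre-negative littermates as controls. I must genotype both Crh alleles, since detecting Cre does not count its copies.
4. To catch side effects of the knock-in, I will also raise Crh(Cre/Cre); Bmal1(+/+) mice. If they are abnormal, homozygosity is out. I will pool controls only if all retain BMAL1 and have similar rhythms.
5. The evidence is limited to males and results vary between labs, so before expanding I will co-stain CRH and BMAL1 at both Cre doses, giving intraventricular colchicine 24 hours before perfusion. Knockouts should have normal CRH cell counts and lack BMAL1 in those cells, while neighbors and the suprachiasmatic nucleus keep it.
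6. Because light can drive these neurons without BMAL1, I will sample in darkness. After a week of habituation and one dark day, I will collect feces every four hours for three days.
7. For each mouse and day, I will divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. I will also run a Rayleigh test on peak times, expecting scattered peaks and roughly half the amplitude in knockouts.

Only then will I schedule livers. Any effect could involve CRH cells elsewhere, so a paraventricular claim would need local manipulation.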